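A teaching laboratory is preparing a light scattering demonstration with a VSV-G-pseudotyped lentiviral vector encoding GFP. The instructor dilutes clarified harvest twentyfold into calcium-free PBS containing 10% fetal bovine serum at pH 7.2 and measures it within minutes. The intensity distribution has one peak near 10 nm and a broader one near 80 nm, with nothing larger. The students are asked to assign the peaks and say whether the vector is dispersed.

The straightforward reading is correct. The 10 nm peak is free serum protein, and the broader peak lies where dispersed vector is expected.

VSV-G vectors do form clusters near 400-500 nm when there is little serum protein per virion, as happens after purification into plain PBS. Here, however, the harvest was diluted twentyfold into 10% serum, so each virion has abundant protein to keep it dispersed. Serum can also form a peak near 200 nm with calcium above about pH 7.4, but this sample is fresh, low in calcium and at pH 7.2.

Proceed with ordinary sizing. Measure the sample and its diluent at the same attenuation and measurement position, compare their correlation curves, and average replicate readings. There is no need for a serum titration.

The students should report that the vector appears dispersed, with no large population detected. Because serum contributes its own particles near 60 nm, they should describe the 80 nm peak as a blend of vector and serum material, without quoting it as an exact virion diameter.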